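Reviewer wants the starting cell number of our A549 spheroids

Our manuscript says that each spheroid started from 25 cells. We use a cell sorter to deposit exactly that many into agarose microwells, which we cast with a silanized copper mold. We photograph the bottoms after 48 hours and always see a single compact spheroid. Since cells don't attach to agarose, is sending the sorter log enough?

No, the log only sets an upper bound. Cells can wedge in wall defects created when the mold comes out, with no attachment involved, and silanizing is no guarantee against that. Plausibly 10–50% get stuck, and 48 hours won't free most of them. That range is preliminary, so get your own number.

Repeat the deposition and take rim-to-floor z-stacks of several wells per casting at your stated time zero. Subtract the cells outside each aggregate from those delivered, and send the reviewer both numbers. If essentially all are in the aggregate, your 25 holds.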